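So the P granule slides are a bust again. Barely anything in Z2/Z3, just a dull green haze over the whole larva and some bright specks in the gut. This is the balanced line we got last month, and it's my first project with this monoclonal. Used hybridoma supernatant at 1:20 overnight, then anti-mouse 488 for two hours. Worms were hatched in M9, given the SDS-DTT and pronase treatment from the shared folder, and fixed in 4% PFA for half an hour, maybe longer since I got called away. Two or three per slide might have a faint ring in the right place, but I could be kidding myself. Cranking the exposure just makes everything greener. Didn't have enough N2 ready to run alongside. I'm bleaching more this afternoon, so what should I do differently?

I'd switch to freeze-cracking with methanol and acetone, and run N2 alongside. My best bet is that the antibody isn't getting in or the PFA is masking its epitope. The gut specks are almost certainly autofluorescence.

Squash washed L1s gently under a coverslip on polylysine slides, freeze on dry ice for 10 minutes and flick off the coverslip. Give them 10 minutes each in methanol and acetone at -20°C, block, and stain overnight at 4°C with supernatant neat and at 1:5, since 1:20 may be too dilute.

Check the isotype today, because some P granule monoclonals, including K76, are IgM and can be missed by an IgG-specific secondary. Use a red or far-red secondary if possible, to avoid the haze and any balancer GFP.

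Save some embryos from the bleach as a positive control, and include DAPI, a rabbit histone co-stain and a no-primary slide.

- If histone fails too, access is the problem, so crack with less liquid and slightly more pressure.
- If histone works but N2 embryos show no granules, try fresh supernatant and another secondary.
- If N2 larvae stain and your line doesn't, it could be a real phenotype. Compare homozygotes with their balanced siblings, sorting them first since methanol can kill GFP.

If you return to the old protocol, the folder's pronase time may be too short for this line, since strains can need anywhere from about 7 to 30 minutes. Check a drop from each tube every few minutes, stop when fragments and dust-like single cells start to increase, and fix for just 10 minutes.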